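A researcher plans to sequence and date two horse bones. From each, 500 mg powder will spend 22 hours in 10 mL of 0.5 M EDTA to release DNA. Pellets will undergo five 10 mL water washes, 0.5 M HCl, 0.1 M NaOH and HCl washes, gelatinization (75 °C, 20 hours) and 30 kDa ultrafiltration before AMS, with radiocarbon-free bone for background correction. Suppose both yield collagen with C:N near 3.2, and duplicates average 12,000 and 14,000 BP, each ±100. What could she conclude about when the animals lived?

She could conclude that both horses lived in the Late Pleistocene, about 2,000 radiocarbon years apart. The dates calibrate to roughly 13,900 and 17,000 calendar years before present, each uncertain by a few centuries, so the animals were separated by around three millennia.

The difference is about fourteen times its combined error of 140 years, and a C:N near 3.2 indicates well-preserved collagen.

EDTA deserves a thought because its carbon is usually fossil-derived and would make dates too old. However, it takes about 1% dead carbon to add 80 years, which means roughly 100 μg in 10 mg of collagen carbon. If each wash leaves 0.5 mL behind, five washes dilute the original 600 mg of EDTA carbon to below a microgram. The acid and base steps remove more, and EDTA, at about 300 Da, passes freely through a 30 kDa filter. Dissolved atmospheric carbon dioxide is driven off by the acid. Residues should therefore fall well within the stated error, and she can calibrate and report both dates normally.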